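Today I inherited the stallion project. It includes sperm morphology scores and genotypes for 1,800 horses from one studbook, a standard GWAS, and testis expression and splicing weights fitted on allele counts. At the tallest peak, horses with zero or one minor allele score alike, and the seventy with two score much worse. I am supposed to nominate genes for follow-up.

A quick additive run could miss the gene, because normal carriers dilute this apparently recessive effect. My allele-count weights needn't dictate the GWAS coding: splicing can shift with each copy while sperm suffer only with two.

I'll rescan with 1/0/0 and 0/0/1, retain whichever gives each variant the lower P value, and negate the 1/0/0 effects. Where peaks sharpen, those unfiltered statistics go into S-PrediXcan, with my existing weights, and into colocalization. Calibration is unproven and picking codings flatters significance, so I'll examine background inflation and insist that candidates colocalize.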